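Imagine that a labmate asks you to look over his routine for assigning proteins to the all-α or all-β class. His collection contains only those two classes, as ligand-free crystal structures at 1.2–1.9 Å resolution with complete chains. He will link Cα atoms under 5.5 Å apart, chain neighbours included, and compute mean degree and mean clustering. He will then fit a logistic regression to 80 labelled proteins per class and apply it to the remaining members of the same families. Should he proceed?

Choosing which residues count as linked is the decisive step, and his choice is right. These two averages run into trouble when Cα networks are drawn at the usual 7.0–8.5 Å, where the cutoff makes helical and sheet proteins overlap. They also lose clear separation at 5.0 Å, where hardly any clustering remains. His networks are at 5.5 Å, inside the short interval in which the classes stand apart.

The rest of the routine fits as well. He retains the links along the chain, his structures are of the kind for which the approach works, and 80 examples per class are adequate for a regression with two predictors. He has no reason to rebuild the networks or add a further analysis.

He should compute k = 2E/N, with E links among N residues, and take C as the mean of 2t/[d(d−1)], with d neighbours per residue and t links among them. Expecting roughly nine correct assignments in ten or better, he can fit the model and label the rest of the collection as planned.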